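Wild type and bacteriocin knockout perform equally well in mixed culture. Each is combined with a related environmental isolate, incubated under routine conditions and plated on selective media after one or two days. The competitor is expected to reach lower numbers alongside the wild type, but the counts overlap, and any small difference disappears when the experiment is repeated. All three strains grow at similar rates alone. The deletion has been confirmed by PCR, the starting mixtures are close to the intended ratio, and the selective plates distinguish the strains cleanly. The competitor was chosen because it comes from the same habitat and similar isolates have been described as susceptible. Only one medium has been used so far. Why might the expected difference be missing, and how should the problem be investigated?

My best bet is that the competitor isn't susceptible. Sensitivity is often strain specific, and a neighbour from the same habitat may well carry immunity or lack the receptor. The next likeliest explanations are too little production or release, and conditions that give the toxin little chance to act. I'd investigate in that order.

1. Test susceptibility directly. Spot filtered wild-type and knockout supernatants onto soft agar lawns of the competitor and, if available, a known sensitive strain. Include induced cultures, using about 0.5 to 1 µg/ml mitomycin C if the system is SOS regulated, with a drug-only control. Wild-type-specific clearing of the indicator alone means you need another competitor, so screen 10 to 20 related isolates. Spot dilutions too, since phage resolves into plaques while bacteriocin zones simply fade.

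2. Check production and release under your competition conditions. If only induced material works, routine growth probably yields too little. Try minimal or dilute medium and a temperature closer to the habitat's. Iron limitation is also worth trying, because many bacteriocins enter through iron uptake receptors repressed in rich medium. If nothing works, check expression by RT-qPCR and test a cell lysate, since even induced cells may retain the toxin. If only the lysate is active and yours is a colicin M-like Pseudomonas bacteriocin with no lysis gene, try drying, which releases syringacin M and might free yours. Grow the mixtures overnight on filters, dry these for four hours at about 33% humidity, then regrow on fresh agar for a day. Drying itself kills, so compare wild-type and knockout mixtures, both dried and undried.

3. If uninduced supernatant kills the competitor, change the competition format. Shaken broth dilutes the toxin, so spot dense mixtures, around OD600 1, onto agar or filters at producer to competitor ratios of 1:1 and 10:1. Sample at 0, 4, 8 and 24 hours, because regrowth can hide early killing, and test survivors for resistance.

4. If both strains inhibit the competitor, look for masking. A second bacteriocin or a contact-dependent system could overwhelm the effect. Include a competitor-only culture to reveal this, then inspect the genome and compare strains with that second system disabled.

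Compare changes in strain ratio across at least three independent experiments, and confirm any difference by complementation. If a sensitive competitor remains unaffected despite demonstrable production and release, the bacteriocin may simply offer little advantage under those conditions.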